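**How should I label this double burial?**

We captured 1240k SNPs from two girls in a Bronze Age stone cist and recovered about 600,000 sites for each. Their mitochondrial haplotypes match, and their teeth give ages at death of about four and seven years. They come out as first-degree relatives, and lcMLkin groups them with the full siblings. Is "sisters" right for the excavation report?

**Best answer:** A hasty "sisters, or possibly mother and daughter" would leave open something your skeletons have already settled. That doubt arises when either person could have been the parent, since lcMLkin can overstate the unshared fraction of the genome and group a parent and child with siblings, even at good coverage. Such pairs need their sharing examined along the chromosomes. Your girls both died well before puberty, so neither had a child. Given their first-degree relationship, go ahead and label them sisters, in one generation. You need no extra analysis to exclude motherhood.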